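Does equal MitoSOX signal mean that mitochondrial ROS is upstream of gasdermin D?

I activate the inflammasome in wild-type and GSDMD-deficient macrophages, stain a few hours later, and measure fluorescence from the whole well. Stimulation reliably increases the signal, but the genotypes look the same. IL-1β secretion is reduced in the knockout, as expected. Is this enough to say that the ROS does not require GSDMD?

Best answer: Rerun it with and without 5 mM glycine, and confirm that glycine lowers wild-type LDH release to about that of the knockout. Until then, you may be comparing a few bright cells with many dimmer ones, because wild-type cells that rupture stop contributing. Glycine prevents that rupture while GSDMD pores stay active.

Treat stimulated and unstimulated wells of each genotype, starting an hour before activation and continuing through staining, washing and reading. Take supernatant before adding dye. Percent LDH release is 100 × (sample − unstimulated)/(fully lysed − unstimulated). If a gap remains, reduce the stimulus or its duration. Don't substitute SYTOX, which passes through the pores of protected cells.

Express blank-corrected fluorescence relative to the corresponding unstimulated wells, then test the genotype-by-glycine interaction across independent repeats. Wild type exceeding the knockout only with glycine points to a masked GSDMD contribution. Continued equality with matched lysis makes your interpretation more credible for that time point. The approach has had little validation across triggers, so check LDH and cell counts with yours.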